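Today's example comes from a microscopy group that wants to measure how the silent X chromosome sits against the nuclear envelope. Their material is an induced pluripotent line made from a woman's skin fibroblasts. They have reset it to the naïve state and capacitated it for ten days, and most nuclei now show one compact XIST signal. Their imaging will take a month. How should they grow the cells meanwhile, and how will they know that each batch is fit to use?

They should grow them in E8. Many of you will have chosen XAF, which contains XAV939, Activin A and FGF2, because it carries on the Wnt inhibition of capacitation. But that does not protect the silent X. Its silencing decays, which we call erosion, and it decays faster in XAF. XIST can be gone in about seven weeks there while persisting in E8. We don't know why, and the media differ too much to blame XAV939.

So let's walk through the month. On the last day of capacitation, they freeze vials, extract RNA and fix coverslips. The remaining cells go onto Geltrex in E8, at 5% oxygen, with daily feeding. They split with 0.5 mM EDTA or TrypLE and give 10 µM ROCK inhibitor for 24 hours. Every few passages, they compare XIST with the starting RNA by qPCR.

Is that enough? No, because naïve cells make XIST too. At the start, near three weeks and at harvest, they also need H3K27me3 staining together with RNA-FISH for XIST and XACT.

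Here is the part to write down. An XIST cloud on an H3K27me3 domain marks an inactive X. When both have vanished and XACT comes from both chromosomes, the cell is eroded. Two XACT spots alone don't condemn a cell, since a freshly silenced X can keep making XACT. Neither bulk XACT nor a karyotype will settle the question.

They should collect their material early, and thaw a vial if the eroded share keeps climbing. Even in E8, most cells can erode over long culture, and E8 cannot reverse it. Remember also that resetting wipes out most imprints, and capacitation won't bring them back.

The evidence for this choice of medium is thin, and the effect of passaging method is untested. With their own line, they should divide one capacitated batch between the media and count eroded nuclei over time.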